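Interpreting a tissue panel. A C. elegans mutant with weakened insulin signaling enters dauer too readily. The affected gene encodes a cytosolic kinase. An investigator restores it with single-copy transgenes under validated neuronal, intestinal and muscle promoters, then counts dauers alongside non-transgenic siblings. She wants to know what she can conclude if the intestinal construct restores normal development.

She can conclude that kinase activity in the intestine is sufficient. Extra doubt arises with proprotein convertases, which enter the secretory pathway and sometimes rescue from tissues that do not detectably make their substrates. Findings on that vary between labs, so convertase work needs checking with several tissues and tissue-specific removal. A cytosolic kinase stays in the cell that makes it, and the usual reading holds. She should report fractional rescue, (M − T)/(M − B), from the mutant, transgenic and background dauer frequencies, respectively.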